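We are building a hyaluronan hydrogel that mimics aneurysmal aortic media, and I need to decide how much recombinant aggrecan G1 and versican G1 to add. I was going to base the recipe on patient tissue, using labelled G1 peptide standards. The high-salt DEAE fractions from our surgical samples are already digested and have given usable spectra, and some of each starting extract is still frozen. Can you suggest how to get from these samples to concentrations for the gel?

Base the recipe on the frozen starting extracts. In aneurysms, much G1 has been cut free of its glycosaminoglycans and elutes before the high-salt peak. Expect that loss to outweigh enrichment, so your existing digests would lead you to underdose the gel. Dialyse, deglycosylate and trypsinise the extracts, quantify against your G1 standards, and scale to the original tissue volume. This gives extractable G1 concentrations. Avoid whole-protein totals, where rising G3 can disguise missing G1. No dependable correction factor exists, so run a few matched fractions if you want to see your own loss.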